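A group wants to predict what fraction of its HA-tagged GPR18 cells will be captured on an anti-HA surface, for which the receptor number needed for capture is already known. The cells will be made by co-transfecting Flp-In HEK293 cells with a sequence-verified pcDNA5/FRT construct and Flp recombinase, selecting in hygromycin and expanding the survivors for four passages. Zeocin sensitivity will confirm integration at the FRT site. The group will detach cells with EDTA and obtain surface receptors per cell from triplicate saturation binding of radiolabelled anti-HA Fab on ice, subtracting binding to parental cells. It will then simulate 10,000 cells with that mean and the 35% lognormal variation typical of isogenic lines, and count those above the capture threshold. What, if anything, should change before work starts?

The group needs the fraction of cells above a threshold, and Fab binding supplies only the mean. The prediction therefore depends on both that mean and the assumed distribution around it.

The binding measurement looks sound. EDTA spares the tag, ice limits internalization, a monovalent Fab simplifies counting, and parental cells provide the background. Too little Fab would undercount, but a saturation curve reveals whether the plateau is reached. GPR18 may reside substantially inside cells, yet surface binding already allows for that.

The 35% spread matters differently depending on the threshold. With a mean several times above it, modest changes in width hardly matter, and the simulation predicts almost complete capture. If some cells express nothing, however, real capture levels off at the expressing fraction, however high the mean rises. With a mean below the threshold, capture depends on the upper tail, and the width becomes decisive.

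So I need to consider whether these survivors form one population. Hygromycin resistance and Zeocin sensitivity support correct integration, but neither reports expression from the receptor's separate promoter or excludes additional random copies. Four passages should dilute free plasmid and allow less drift than forty would. Still, selection itself takes weeks, and pcDNA5/FRT expresses constitutively throughout. If this receptor's basal signalling burdens cells, low or silent expressers could gain ground in the pool. That is only a risk, but triplicate bulk measurements cannot detect it. Half the cells carrying twice the mean would give exactly the same binding curve as a uniform population.

I would replace the assumed distribution with one measured by anti-HA flow cytometry on live, EDTA-detached cells from the batch used for binding, with parental cells setting the background. The group should scale the background-corrected fluorescence to the radioligand mean and count the cells above threshold directly. I am confident that this small addition is justified, though unsure whether the pool will actually prove mixed.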